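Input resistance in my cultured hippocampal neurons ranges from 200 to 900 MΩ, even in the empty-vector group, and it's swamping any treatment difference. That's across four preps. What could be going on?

That range is common in hippocampal cultures and probably reflects mixed cell sizes, types and maturity. Plot your existing values to check these causes:

- If input conductance tracks capacitance, size is responsible. Normalize to capacitance and target similar pyramidal cells.
- If values cluster by prep or age, fix plating density and record within a two-day window, such as days 14 to 16.
- If low resistance accompanies depolarization or poor seals, suspect leak. Require seals above 2 GΩ and stable access below 25 MΩ.

Measure at −70 mV with small steps, at a fixed time after break-in, with synaptic blockers present. Interleave treatments on sister coverslips and analyze log resistance with prep as a random effect. If the scatter persists, use it to calculate how many more cells and preps you need.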